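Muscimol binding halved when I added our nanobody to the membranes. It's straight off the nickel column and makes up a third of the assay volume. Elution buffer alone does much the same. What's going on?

The elution buffer is causing the drop, and imidazole is the likeliest culprit. A typical 250 to 300 mM eluate puts 80 to 100 mM into your assay, which is plenty to interfere with binding. Extra salt or a pH shift could contribute, particularly if the imidazole wasn't adjusted. So far, you have no evidence that the nanobody itself inhibits.

- Exchange the nanobody into assay buffer by SEC or a desalting column, or dialyse with a 3.5 kDa membrane and two buffer changes. If it precipitates, keep about 150 mM NaCl and match that in every tube.
- Remeasure A280 afterwards, since imidazole can inflate the reading. Concentrate with a 3 kDa cutoff so that the nanobody makes up no more than a tenth of the assay.
- Repeat with no addition, exchanged nanobody and an equal volume of the concentrator flow-through, measuring total and nonspecific binding for each. The flow-through should match the untreated membranes. If it still inhibits, exchange again.

If you want to identify the component, check the pH of a mock assay mix, then test elution buffer made without imidazole.

Once the buffer control is clean, titrate the nanobody from about 1 nM to 10 µM with muscimol at or below its Kd, where either enhancement or inhibition will show. A flat result can still mean that it binds without affecting muscimol.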